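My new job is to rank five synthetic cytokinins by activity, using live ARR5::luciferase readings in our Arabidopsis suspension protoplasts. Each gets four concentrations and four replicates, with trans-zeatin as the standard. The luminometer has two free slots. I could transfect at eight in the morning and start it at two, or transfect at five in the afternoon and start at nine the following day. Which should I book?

The slots differ in how long the cells can make reporter before seeing any compound. Ranking means telling modest increases apart, and that gets harder as they sit on a taller pedestal of signal made earlier. More expression time could buy me brightness at the expense of discrimination.

For these protoplasts the direction is known. After a night, resting luminescence is higher and induction is severely reduced, presumably because the enzyme has accumulated. My five dose curves would be squashed towards mock, and I might call the weaker compounds inactive or the stronger ones equal.

Would the afternoon slot be enough by itself? I doubt it. With only the reporter, even zeatin may add less than a tenth to ten hours of light, which leaves little room for five ranks. The native B-type regulators seem to be the bottleneck, and adding ARR2 greatly increases the response.

I'll book two o'clock, six hours after transfection, and put 1 µg ARR2 plasmid in with 3 µg reporter per 200,000 cells. Luciferin goes in at 200 µM when reading starts, compounds at three, and the run ends at one in the morning. I'll rank on areas above mock, after checking that a zeatin dilution series gives graded responses at that ARR2 dose.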